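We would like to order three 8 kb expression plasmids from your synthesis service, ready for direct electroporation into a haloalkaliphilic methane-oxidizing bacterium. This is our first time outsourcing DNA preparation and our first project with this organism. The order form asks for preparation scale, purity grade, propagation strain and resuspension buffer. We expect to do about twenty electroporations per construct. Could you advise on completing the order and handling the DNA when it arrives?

I'd order 100 µg of each plasmid, transfection grade, in nuclease-free water, and confirm your species before choosing the propagation strain.

1. For scale, twenty shots at 0.5 to 1 µg use up to 20 µg, so 100 µg leaves room for optimisation.
2. For purity, request low-salt, mostly supercoiled DNA with whole-plasmid sequence verification. Endotoxin-free grade is unnecessary.
3. For propagation, specify a Dam⁺ Dcm⁺ strain such as DH10B or TOP10 if yours is Methylotuvimicrobium alcaliphilum. Avoid JM110, INV110 and BL21, since DNA lacking Dcm methylation can give no colonies, possibly because the recipient cuts it. Relatives differ, and M. buryatense may need plasmid conjugated into it and reisolated. For other species, follow a protocol for that exact strain, or compare small lots of one construct from Dam⁺ Dcm⁺, Dam-only and dam/dcm-negative hosts. Either way, test one construct before scaling up all three.
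4. For resuspension, specify 0.5 to 1 µg/µl in water to limit arcing. Dilute Tris is also fine.

Before ordering, confirm that the backbone replicates in your organism, and include an oriT so that conjugation remains available as a fallback.

On arrival, spin the tubes down, check the concentration by fluorescence and store small aliquots at minus 20 °C. Transform each plasmid into the same E. coli strain for a glycerol stock.

Use 1 to 2 µl per 50 µl of cells, with an empty vector from the same host and a no-DNA control. Wash the cells thoroughly, since carryover of their salty medium is the likeliest cause of arcing, and return them to that medium immediately after pulsing.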